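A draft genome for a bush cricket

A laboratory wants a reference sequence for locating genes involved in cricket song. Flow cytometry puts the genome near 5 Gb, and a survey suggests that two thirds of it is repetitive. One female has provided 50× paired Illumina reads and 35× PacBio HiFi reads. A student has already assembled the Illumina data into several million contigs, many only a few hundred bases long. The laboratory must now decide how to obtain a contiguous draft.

In a short-read assembly, the copies of a repeat tend to collapse into one unusually deep contig. This matters when long reads are so sparse and noisy that a program such as DBG2OLC must use contigs as anchors to find their overlaps. A collapsed repeat then links reads from unrelated places. With about 10× of noisy long reads, one would therefore plot contig depth against length and discard anchors that are tiny or outside the single-copy band.

This laboratory has 35× HiFi reads, which are deep and accurate enough to be overlapped directly. The student's contigs play no part in that process, so there are no anchors to filter. The ordinary long-read procedure is appropriate.

1. Check the yield and length distribution of the HiFi reads, and remove reads containing residual adapter.

2. Count k-mers to estimate genome size and heterozygosity. Compare the size with the flow cytometry value, remembering that abundant repeats make the k-mer estimate less certain.

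3. Assemble the HiFi reads with a suitable program, such as hifiasm, beginning with its default settings.

4. Extract the primary contigs and record their total length and N50. A total well above the expected size may mean that both haplotypes have been retained in some regions.

5. Run BUSCO with an insect gene set, and map the HiFi reads back. If duplicated genes coincide with half-depth regions, purge the redundant haplotypes and confirm that completeness has not fallen.

6. Screen for contaminants and set the mitochondrial sequence aside.

7. Use the Illumina reads as an independent check, looking for high proper pairing and a single main peak in both depth and insert size. Short-read polishing is usually unnecessary for a HiFi assembly.

The resulting contigs can go forward to repeat masking and gene annotation.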